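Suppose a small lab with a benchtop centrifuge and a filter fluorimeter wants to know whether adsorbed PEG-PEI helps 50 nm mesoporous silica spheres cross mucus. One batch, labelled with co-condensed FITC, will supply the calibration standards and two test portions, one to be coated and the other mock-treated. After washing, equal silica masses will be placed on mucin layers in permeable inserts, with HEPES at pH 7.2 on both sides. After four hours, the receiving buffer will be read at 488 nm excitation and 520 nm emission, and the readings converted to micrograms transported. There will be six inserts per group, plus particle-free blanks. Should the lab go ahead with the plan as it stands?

To read more fluorescence as more transport, we need both groups to start with the same label, the dye to stay in the particles, and a microgram to be equally bright in samples and standards. One batch settles the first point. Mock treatment matches the handling, blanks cover fluorescence shed by mucin, and six inserts give us a reasonable handle on layer variability.

Does the dye stay put? Co-condensation attaches it covalently, and washing removes what is initially loose. However, the silica itself dissolves. Small mesoporous spheres have thin walls and enormous surface area, and can lose appreciable material within hours in neutral buffer, especially when dilute. That releases fluorescein on small silane fragments, which should cross mucin far more readily than 50 nm spheres.

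We cannot expect this to cancel between groups. PEI's amines can promote silica hydrolysis, although a polymer layer may also shield the surface. Suppose, for illustration, that 1% of particles cross in both groups, while released dye adds 1% of the dose for bare particles and 5% for coated ones. We would report a threefold improvement with no change in particle transport. The coating could even trap particles on negatively charged mucin and still appear to help. Particle-free blanks would reveal none of this.

Brightness is also vulnerable, because fluorescein responds to its local pH. HEPES fixes the bulk value, but PEI changes the environment at the silica surface, so uncoated standards may misread coated particles.

Our benchtop centrifuge may not pellet such small spheres quantitatively, but it can drive centrifugal ultrafilters that retain them and pass dissolved dye.

As it stands, the plan runs a serious risk of mistaking dye release for mucus penetration. We should proceed only by reading each receiving sample alongside its promptly prepared ultrafiltrate, counting the difference as particle signal, and converting that to mass with fresh standards from the matching coated or mock-treated portion.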